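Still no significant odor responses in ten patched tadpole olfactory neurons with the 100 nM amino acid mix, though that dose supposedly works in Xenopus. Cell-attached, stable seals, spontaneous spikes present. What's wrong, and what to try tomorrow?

Most likely 100 nM is too low for single-cell recordings. Usual tadpole doses are 10 to 200 µM, and only a subset of neurons responds to amino acids, so ten silent cells isn't alarming. Tomorrow, try this order:

1. Check delivery with dye, then a brief puff of high potassium Ringer. If firing doesn't change, reposition the outlet.
2. Apply fresh mix at 100 µM per amino acid for about five seconds, two minutes apart, with a Ringer control. Dilute once you find a responder.
3. Try 50 µM forskolin. Responses show that transduction survives in your prep, though many amino acid cells don't use cAMP.
4. Sample the lateral epithelium, where amino acid responses are commoner.

If cells stay silent, load a fresh slice with Fluo-4 AM and find responders before patching. If you need 100 nM specifically, try imaging axon terminals in the lateral glomeruli against a Ringer control, since pooling many axons may reveal responses lost in one cell's spontaneous firing.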